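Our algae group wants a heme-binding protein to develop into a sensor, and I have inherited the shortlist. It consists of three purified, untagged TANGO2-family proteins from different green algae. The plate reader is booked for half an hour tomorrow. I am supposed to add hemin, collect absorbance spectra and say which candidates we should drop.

Half an hour could eliminate a real binder. With ferric hemin, this family's Soret peak can take over four hours to emerge, while reductant can hasten and enlarge it. That evidence is mostly bacterial, so I will time each candidate myself. I will combine protein and hemin at 10 µM each, with and without 5 mM fresh dithiothreitol, and scan periodically through six hours in darkness. After subtracting equally aged, buffer-corrected hemin-only and protein-only spectra for each condition, I will look for growth near 412 nm before dropping anything.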